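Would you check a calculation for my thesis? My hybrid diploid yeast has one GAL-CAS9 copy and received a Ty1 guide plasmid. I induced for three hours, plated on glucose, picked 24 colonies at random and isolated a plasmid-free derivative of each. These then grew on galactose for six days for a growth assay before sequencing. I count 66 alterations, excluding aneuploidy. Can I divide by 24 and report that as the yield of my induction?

Yes, report 66/24, or about 2.8 alterations per clone. Days on galactose complicate matters when Cas9 keeps cutting repeats. Most cells then die, and the survivors have generally lost CAS9, probably through the damage itself, leaving their exposure unknown. Your clones had already lost the guide plasmid before those six days, so Cas9 had nothing to direct it and there was no cutting to escape. This is an ordinary three-hour induction. You can also quote the figure as an approximate rate, stating the assumption that the events arose in one division.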